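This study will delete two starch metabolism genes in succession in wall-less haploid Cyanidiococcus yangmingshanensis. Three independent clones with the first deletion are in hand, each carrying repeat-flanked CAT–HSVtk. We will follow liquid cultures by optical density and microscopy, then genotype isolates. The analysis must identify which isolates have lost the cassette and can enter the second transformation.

Outgrowth points to excision only when the drug kills cassette-bearing cells. Ganciclovir, though effective in Galdieria, only weakly inhibits CAT–HSVtk Cyanidiococcus. We will therefore apply 10 µg/mL 5-fluoro-2′-deoxyuridine (5-FdU) in chloramphenicol-free MA, growing each clone and wild type with and without it. Because this dose derives from one background, selection will count as valid only if most treated carriers are dead by day 7 while wild type survives. Those cultures will be kept for outgrowth near day 21. Isolates will qualify through flanking and cassette-specific PCR and restored chloramphenicol sensitivity.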